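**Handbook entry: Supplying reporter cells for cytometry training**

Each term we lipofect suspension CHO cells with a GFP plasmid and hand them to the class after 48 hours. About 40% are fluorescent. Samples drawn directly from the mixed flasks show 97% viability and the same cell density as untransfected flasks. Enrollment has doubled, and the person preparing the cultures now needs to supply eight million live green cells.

1. Review the culture record before changing the recipe. Caspase inhibition is useful when lipofection drives many cells into apoptosis, a loss easily missed if only attached cells are inspected. These samples represent the whole culture and show normal growth and survival, so use the standard protocol without an inhibitor.
2. Divide the required number of green cells by the positive fraction, because only some cells express the plasmid. Eight million divided by 0.40 is twenty million viable cells.
3. Divide that number by the usual viable density at harvest to obtain the culture volume. Add about a quarter to cover handling losses.
4. Scale DNA and lipid in proportion to volume, keeping the seeding density constant, so that each cell receives the established dose.
5. Use additional flasks at the usual fill volume and shaking speed, since overfilling reduces aeration.
6. At 48 hours, mix each flask and measure density, dye exclusion and fluorescence. This confirms that the batch contains enough live green cells before you distribute it.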